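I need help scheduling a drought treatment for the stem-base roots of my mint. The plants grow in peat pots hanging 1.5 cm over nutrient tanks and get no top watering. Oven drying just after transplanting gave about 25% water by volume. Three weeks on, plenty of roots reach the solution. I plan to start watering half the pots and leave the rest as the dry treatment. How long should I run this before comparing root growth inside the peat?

Before choosing a duration, confirm that your dry treatment is dry. Just three roots clinging together across that gap can wick enough solution to keep peat above 70% water, so your early reading may no longer apply.

Without lifting the pots, score their roots as not reaching the solution, separate, or bundled. Oven-dry some pots from each group and calculate percent water as 100 × grams lost / pot volume in cm³. If bundled pots are wet, separate the roots or widen the gap in both treatments. Start timing only once measurements show that the unwatered peat has dried.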